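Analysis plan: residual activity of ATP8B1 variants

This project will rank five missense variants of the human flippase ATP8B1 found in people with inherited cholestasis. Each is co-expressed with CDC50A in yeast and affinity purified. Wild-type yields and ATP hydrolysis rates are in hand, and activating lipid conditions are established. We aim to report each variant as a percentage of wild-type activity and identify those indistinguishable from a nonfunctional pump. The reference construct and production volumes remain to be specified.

Use the glutamate-to-glutamine mutant of the actuator domain's dephosphorylation motif as the preferred inactive reference, and measure its yield before production. Do not assume that a standard culture of the phosphorylation-site aspartate mutant will suffice. In yeast Drs2p–Cdc50p, D560N severely depresses expression and recovery of both subunits, whereas E342Q is inactive and purifies normally. That evidence is qualitative and concerns one complex. ATP8B1 may differ, so both equivalent mutants will be piloted.

A scarce reference would compromise the classification. Used as eluted, it would underrepresent contaminants that accompany the complex. Concentrated, it could carry enough background to make partly active variants appear dead.

1. Check expression. We will grow small wild-type and mutant cultures in parallel and probe equal total membrane protein for ATP8B1 and CDC50A. Loss of both at this stage cannot be repaired by optimising purification.

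2. Measure recovery. Pilot eluates corresponding to equal culture volumes will be quantified against serially diluted wild type. Lanes will not be equalised for ATP8B1, since that masks poor yield.

3. Set the scale. For each construct, r equals its yield of complex per litre divided by that of wild type. Production volume equals the wild-type volume divided by r. A reference requiring an unworkable volume will be replaced.

4. Calculate activity. Every preparation will be assayed with and without activating lipid. The difference, per amount of complex, will be expressed as a percentage of wild type and compared with the reference.

5. Examine background. Unstimulated rates will be compared per volume of equivalently prepared eluate, because concentrating to match wild type could increase them by about 1/r.

6. Validate the reference. It must show wild-type quantities of both subunits, comparable background and no lipid stimulation. Inactivity will be checked independently by failure to rescue deletion cells in which wild-type ATP8B1 restores function.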